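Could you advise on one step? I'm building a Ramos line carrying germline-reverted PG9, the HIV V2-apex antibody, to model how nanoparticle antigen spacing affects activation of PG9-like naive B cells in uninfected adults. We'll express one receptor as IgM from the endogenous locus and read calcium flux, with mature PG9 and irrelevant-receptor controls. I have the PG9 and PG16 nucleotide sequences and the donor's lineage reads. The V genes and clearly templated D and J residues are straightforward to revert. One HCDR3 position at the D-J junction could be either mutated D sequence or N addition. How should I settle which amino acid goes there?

The choice depends on whom this receptor has to represent. You want naive cells in uninfected adults, each of whom makes new junctions by trimming and nucleotide addition. PG9, PG16 and the lineage reads all trace back to one such event, so even a perfect reconstruction could give a residue that is rare in other people. The commonest one need not be either the mature or the D-encoded amino acid.

That could matter because PG9 binds largely through its HCDR3. A residue that holds antigen unusually well risks making sparse particles look adequate, and neither of your controls would show that the receptor was atypical. I cannot say how large that effect would be.

I would settle it from deep heavy-chain repertoires of several unexposed donors. Search long HCDR3s for the same pattern from the D motif through the J-encoded end, preserving the spacing and leaving your position open. Tally all twenty amino acids, counting each clonotype once per donor, and install the most frequent even if you expect weaker binding. Confirm that the winner survives dropping any one donor. Other untemplated positions will remain mature, so treat the line as one example of a diverse class.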